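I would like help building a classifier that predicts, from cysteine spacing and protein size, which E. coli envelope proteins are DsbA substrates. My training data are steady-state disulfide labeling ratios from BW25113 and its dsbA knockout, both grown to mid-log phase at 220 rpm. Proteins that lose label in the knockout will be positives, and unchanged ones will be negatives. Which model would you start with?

Most people would fit a logistic regression straight away, but your negatives probably include real substrates. With plentiful oxygen, some proteins form disulfides without DsbA faster than the cells double. They look unchanged even at matched shaking speeds, so your classifier could learn which proteins oxidize slowly unaided. Rebuild the training classes first.

1. Seed both strains thinly in MOPS-glucose in 15 mL screw-cap tubes, sealed with no headspace. Run aerated cultures in parallel.
2. At OD600 0.4, or before growth levels off in spare tubes, open and immediately quench in cold TCA at 10% final concentration.
3. Label as before, normalize to abundant cytoplasmic proteins, and divide parent by knockout label per protein separately for each condition.
4. Confirm that knockout OmpA loses much more label when sealed, since the oxygen effect has had little testing across strains.
5. Treat reproducible ratios of 1.5 or more as candidate positives. Use only proteins unchanged in both conditions as negatives.

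Then fit the regression, flagging positives seen only under oxygen limitation, because they may not need DsbA in air.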